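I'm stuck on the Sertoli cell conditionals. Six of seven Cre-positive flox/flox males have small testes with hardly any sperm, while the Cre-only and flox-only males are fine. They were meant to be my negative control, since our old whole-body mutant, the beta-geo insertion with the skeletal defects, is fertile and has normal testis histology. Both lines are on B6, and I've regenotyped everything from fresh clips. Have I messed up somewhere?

Probably not. Your controls suggest a real Sertoli cell requirement, and I suspect the old mutant isn't a null. Transcripts can splice around beta-geo insertions, leaving enough protein for the testis but too little for the skeleton.

1. Test the old line for leakiness first. Run RT-qPCR across the exons flanking the insertion in homozygous and wild-type testes, ideally at about one week old, before germ cells swamp the Sertoli signal.

2. A downstream promoter or partly functional fusion protein could also spare the testis. Measure downstream exons, stain with a C-terminal antibody alongside SOX9, and check which domains the fusion retains.

3. Less likely, the conditional deletion makes a harmful fragment or removes a neighbouring gene's regulatory element. Sequence the recombined transcript and check the deleted interval.

If that leaves doubt, delete the floxed allele in the germline and cross it to the insertion line. A worse phenotype than in insertion homozygotes would support a hypomorph, though the pups may not survive.

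Check recombination in the seventh male's testis, since poor excision could explain him and clips won't show it. Use your Cre-only and flox-only males as the negative controls, and collect histology at two, three and five weeks to see when the defect begins. You may well have a new finding.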